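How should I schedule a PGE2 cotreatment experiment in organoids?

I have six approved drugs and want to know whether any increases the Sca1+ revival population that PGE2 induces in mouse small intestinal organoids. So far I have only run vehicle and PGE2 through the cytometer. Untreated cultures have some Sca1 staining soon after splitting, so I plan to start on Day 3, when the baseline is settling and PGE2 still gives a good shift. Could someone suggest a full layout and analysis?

Start the drugs on Day 1, even though the baseline is higher. YAP, which drives revival, switches on spontaneously for approximately the first 72 hours and then wanes. A drug that keeps YAP active without turning it on can enhance PGE2 early and do nothing on Day 3. PGE2 itself works at either age, so your good shift does not establish that an enhancer could be detected.

1. Stain untreated organoids for nuclear YAP each day through Day 4. Make sure your dosing precedes the decline.
2. Plate fragments on Day 0. For every biological replicate, allocate vehicle, drug, PGE2 and combination wells from the same passage. These age-matched controls handle the background you noticed.
3. Add drugs or vehicle on Day 1. Treat 500 µM melatonin as a seventh drug, to serve as your reference enhancer.
4. Refresh everything on Day 2, adding 500 nM PGE2 to the appropriate wells. Reduce that dose if the response is at its ceiling.
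5. Dissociate on Day 3 and record the percentage of live cells that are Sca1+. These 24-hour intervals are starting points.
6. Compute (combination − PGE2) − (drug − vehicle) per replicate. A reproducibly positive answer means the effect is more than additive. If melatonin fails, troubleshoot before trusting any negatives.
7. Verify hits by Clu expression, and assay death directly. Organoids that bud less may simply be reversibly quiescent.
8. For hits and any negatives that matter, run Day 1 and Day 3 starts with identical exposure lengths, measuring active YAP and its targets. An early-only effect points toward maintenance of existing activity.

The last step matters because the timing requirement is known from just one compound at high concentration, and an effect on YAP retention or stability remains an inference. Direct YAP activators or drugs acting elsewhere may work late. Human, colonic or freshly reinjured cultures would need a separate time course.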